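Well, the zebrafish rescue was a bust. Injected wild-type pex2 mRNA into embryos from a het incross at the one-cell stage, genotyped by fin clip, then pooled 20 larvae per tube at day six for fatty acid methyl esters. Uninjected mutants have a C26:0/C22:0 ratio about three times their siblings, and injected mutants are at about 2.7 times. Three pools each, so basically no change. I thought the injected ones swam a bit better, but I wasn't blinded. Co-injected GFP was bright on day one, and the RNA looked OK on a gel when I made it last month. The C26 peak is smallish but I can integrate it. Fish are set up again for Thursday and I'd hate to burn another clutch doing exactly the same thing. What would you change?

I'd sample earlier. Injected mRNA is largely gone within two or three days, so rescue may have faded by day six. Bright GFP only confirms delivery.

On Thursday, split the clutch between days three and six, with uninjected mutants and siblings at both, since maternal pex2 may mask the early difference. Use peroxisome-targeted GFP and score blind: puncta restored in mutants show rescue even before lipids move. Blind the swimming too.

Poor RNA comes next, so rerun the gel, remake it capped and polyadenylated if doubtful, and try 100 and 300 pg. If C26 gets too small in younger larvae, measure C26:0-LPC by LC-MS/MS. That lipid has its own turnover and may not fall with total C26:0, so if it stays high, check methyl esters using more larvae per tube.

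If import never recovers, sequence the construct. If it recovers but total C26:0 stays high, switch to sustained expression with a ubiquitous Tol2 transgene.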